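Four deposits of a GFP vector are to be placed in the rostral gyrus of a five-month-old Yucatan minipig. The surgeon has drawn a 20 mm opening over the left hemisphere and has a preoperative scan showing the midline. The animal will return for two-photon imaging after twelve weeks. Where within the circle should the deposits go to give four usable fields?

Put all four in the medial half, spaced front to back, leaving clearance for the objective and avoiding the sagittal sinus and its veins.

This follows from how an image arises. The label belongs to the brain, the opening belongs to the skull, and imaging requires that they line up. Spreading deposits evenly assumes that this alignment lasts. However, a young pig's skull thickens and remodels while its brain changes little in size and tilts relative to the bone. Lateral cortex ends up covered, while medial cortex stays exposed.

Let d be a deposit's initial distance from the lateral rim, s the distance that rim advances over the cortex, and c the clearance the optics need. Imaging requires d − s > c. The surgeon controls d, and moving medially increases it.

Only the direction of s is known, from qualitative observation, so even central deposits are uncertain. Estimate s by recording rim distances at both operations. Whenever s exceeds d, a perfectly labeled deposit disappears, so uncover the cortex beneath the lateral rim before blaming expression.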